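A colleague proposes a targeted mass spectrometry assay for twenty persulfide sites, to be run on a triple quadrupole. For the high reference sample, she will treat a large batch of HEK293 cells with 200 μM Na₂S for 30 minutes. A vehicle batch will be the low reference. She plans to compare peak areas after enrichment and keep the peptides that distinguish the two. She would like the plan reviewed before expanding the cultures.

The weak point is the assumption that the high reference will be high. In proteome-wide measurements of HEK293 cells, that exposure produces a measurable gain at almost no sites. Small changes or changes on rare proteins remain possible, and a targeted assay might see them, but she cannot count on it. She risks discarding good peptides because her references barely differ.

She should first prepare small batches with vehicle, Na₂S and Na₂S₄, using 200 μM of each donor for 30 minutes, and read them on her own instrument. The polysulfide is the positive control because it increases nearly every quantified site. Sulfide still deserves the test, since experience with it differs among labs for reasons that remain unclear. It boosts total signal in several other cell types treated for an hour to a day.

If neither donor separates from vehicle, she should inspect her reagents, enrichment and normalization. If only Na₂S₄ does, it can supply her high reference. I recommend holding the large batch until this comparison is in.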